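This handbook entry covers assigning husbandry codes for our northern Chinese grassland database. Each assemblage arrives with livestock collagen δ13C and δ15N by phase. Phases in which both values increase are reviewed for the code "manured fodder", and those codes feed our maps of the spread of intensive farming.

1. Choose a natural C4-minus-C3 δ15N offset, provisionally 2.3‰ (roughly 1–5‰ across species), because wild C4 herbs here can raise both isotopes.
2. Multiply it by the between-phase gain in C4 fraction, estimated from δ13C, to predict grazing's contribution.
3. Deduct that from the δ15N increase. Flag possible manuring only when the remainder clearly exceeds its uncertainty, or our maps may show pasture change as farming.
4. Check the offset against contemporary wild herbivores' slope of δ15N on C4 fraction, because published findings conflict.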